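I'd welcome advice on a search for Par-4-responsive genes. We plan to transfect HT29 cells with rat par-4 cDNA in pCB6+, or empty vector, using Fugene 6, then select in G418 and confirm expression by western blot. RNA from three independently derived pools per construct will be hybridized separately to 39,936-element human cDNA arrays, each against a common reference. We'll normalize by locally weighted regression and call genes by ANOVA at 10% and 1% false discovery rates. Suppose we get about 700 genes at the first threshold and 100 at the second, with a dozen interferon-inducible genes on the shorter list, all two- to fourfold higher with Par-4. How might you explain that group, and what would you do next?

An HT29 cell in this experiment first takes up lipid-complexed bacterial plasmid, which can trigger innate sensing and interferon-inducible genes within hours. That would be a serious concern for RNA collected a day or two later. Here, however, the cell goes on to divide through roughly two or more weeks of selection, losing free plasmid while medium changes remove secreted interferon. Control cells experience the same reagent, backbone and G418. A leftover transfection response would have to persist for weeks and favour Par-4 across independent pools, which is unlikely.

Once the plasmid integrates, the cell competes with its neighbours. A single clone might happen to have high interferon signalling, or make double-stranded RNA from a rearranged insertion, but three pools per construct average over such accidents. A consistent effect of the insert's RNA remains possible, although an ordinary capped mammalian transcript is a poor trigger. The main lasting difference at harvest is that the cell has been living with extra Par-4, so its profile can include adaptation and selection for tolerance as well as immediate responses.

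The group is best explained as a real, coordinated and probably indirect response to sustained Par-4 expression. Only about one false call is expected among the 100 genes, so chance is a poor explanation. Because these genes share IRF and STAT regulation, the dozen probably reflect one upstream change, plausibly connected to Par-4's effects on NFκB or cell stress.

The next step is to confirm several by qPCR, examine their promoters for interferon-response and κB elements, and measure STAT1 phosphorylation and type I and III interferon transcripts. JAK inhibition and conditioned-medium transfer would test for a secreted signal. Par-4 knockdown, or an inducible construct compared with an untranslatable version, would then establish dependence on the protein and distinguish an early response from long-term adaptation.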